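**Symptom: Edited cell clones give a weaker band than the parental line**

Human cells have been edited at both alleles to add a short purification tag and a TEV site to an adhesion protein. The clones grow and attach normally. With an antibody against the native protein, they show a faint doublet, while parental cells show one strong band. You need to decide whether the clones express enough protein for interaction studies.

**Possible causes:** Expression may have fallen, or the tag may be distorting the band and making a normal amount look low. Blotting more untreated clones cannot distinguish these, because all carry the same tag.

**Action:** Compare the lines after tag removal.

1. Harvest independent cultures of edited and parental cells. Keep lysates cold and free of SDS and cysteine-alkylating inhibitors.
2. Give half of each lysate TEV (1:50 by protein mass) and the other half buffer. Start with 60 minutes at 30°C, pH 8, with 1 mM DTT.
3. Increase time or enzyme until the protein is tag-negative and runs as one band near the parental position.
4. Denature and blot all four conditions together, probing an epitope that survives cleavage.
5. Normalize full band regions to loading, then calculate the ratio of edited to parental means for each treatment, with confidence intervals across cultures.

**Interpretation:** Base the decision on the TEV-treated ratio, after checking that parental signal is unaffected. A return to roughly one indicates normal abundance, while a continuing deficit suggests lower expression. Verify by immunostaining permeabilized cells for the native protein.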